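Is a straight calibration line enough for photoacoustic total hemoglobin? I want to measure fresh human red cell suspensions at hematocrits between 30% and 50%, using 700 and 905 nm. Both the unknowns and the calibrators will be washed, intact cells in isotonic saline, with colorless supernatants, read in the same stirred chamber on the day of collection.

Best answer: Yes, use the usual calibration over the range where your standards are linear.

The reading needs more thought when lysate is present. Replacing part of a concentrated suspension with spun lysate lowers apparent total hemoglobin roughly in step with the share replaced. Because the spin may take hemoglobin away, anyone measuring hemolysed blood should first test unspun lysate at verified equal hemoglobin. Your unknowns and calibrators are all intact cells, so neither lysis nor lysate preparation enters your measurement.

Prepare standards spanning your hematocrit range and assign their hemoglobin with a routine laboratory assay. Keep temperature, oxygenation, stirring and chamber position alike for all samples. Divide each amplitude by laser fluence and receiver gain, solve the two absorption equations for oxyhemoglobin and deoxyhemoglobin, and add them. Plot that sum against the assigned concentrations and read your unknowns from the line.

A lower reading here means less hemoglobin per volume. Report it that way, with no lysate control or correction.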